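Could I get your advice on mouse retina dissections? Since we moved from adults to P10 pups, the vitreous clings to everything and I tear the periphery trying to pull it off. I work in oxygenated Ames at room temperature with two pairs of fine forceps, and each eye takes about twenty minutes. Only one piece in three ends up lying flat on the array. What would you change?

I would loosen the vitreous enzymatically instead of pulling harder. At P10 it is still tied up with the hyaloid vessels, and the retina often tears before the vitreous lets go. Leftover vitreous is also the likeliest reason your pieces won't lie flat.

After removing the cornea and lens, incubate the eyecup in oxygenated Ames with collagenase and hyaluronidase. Reasonable starting amounts are 50 to 100 U/ml and 300 to 500 U/ml respectively, for five to ten minutes at room temperature, followed by three rinses. Lots vary, so shorten the treatment if the tissue goes soft. On your first attempt, leave the other eye untreated and compare flatness and active channel counts.

Keep the retina in the eyecup for support while you clean it. Under oblique light against a dark background, grasp the hyaloid vessels near the disc and ease them away, since the vitreous often follows. Attachment is strongest at the rim, so cut that strip off with spring scissors rather than peeling it. Aim for about ten minutes of handling, refresh the Ames halfway, and keep the second eye opened in bubbled solution.

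Cut pieces about 1.5 to 2 mm across and transfer them with a wide-bore pipette. Lay them ganglion side down, wick away the fluid until they settle, and immediately add a dialysis membrane, a light weight and fresh Ames.

If a piece still fails, watch how it behaves. Sliding around or trailing strands means vitreous remains, while cupping calls for a smaller piece or relief cuts. Clean tissue that floats off usually needs a poly-D-lysine coating on the array. If enzymes hurt your recordings, skip them, trim the rim, and mount the retina photoreceptor side down on nitrocellulose with a central window before inverting it onto the electrodes.

Allow 30 to 60 minutes at 32 to 34 °C, then judge health by spontaneous waves, because light responses are only just emerging at P10.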